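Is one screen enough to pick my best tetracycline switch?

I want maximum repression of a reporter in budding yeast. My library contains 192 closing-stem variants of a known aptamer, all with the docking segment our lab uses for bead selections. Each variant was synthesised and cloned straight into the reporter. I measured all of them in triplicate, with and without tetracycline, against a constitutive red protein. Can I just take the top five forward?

Yes, take the top five, ranked by normalised expression without tetracycline over expression with it. Retransform them and check dose response and specificity.

Strong regulators can go missing when a library first passes through Capture-SELEX, because RNAs that hide their docking segment never stick to the beads. That is when a parallel column selection earns its cost. Your variants went directly from synthesis into cells, and you measured every one. Nothing was filtered by hybridisation, so a column has nothing to rescue, and your ranking already covers the whole library.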